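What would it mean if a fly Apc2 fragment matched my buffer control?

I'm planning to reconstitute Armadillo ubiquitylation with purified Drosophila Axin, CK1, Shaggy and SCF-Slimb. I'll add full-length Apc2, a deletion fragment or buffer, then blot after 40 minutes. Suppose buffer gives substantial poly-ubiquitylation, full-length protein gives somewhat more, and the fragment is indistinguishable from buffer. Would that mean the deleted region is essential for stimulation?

That result would leave the question open. If the intact protein adds only a little, a fragment with half its activity could easily fall within the scatter of your buffer lanes.

This is known to happen with the purified human destruction complex. With fully active kinases, β-catenin is ubiquitylated without APC, and partly active APC truncations give no clear gain. Partial GSK3 inhibition suppresses the APC-free reaction more than the APC-containing one. Wild-type stimulation then becomes roughly sixfold, and partial activity becomes visible. For fly proteins, treat this as a risk and check whether the same remedy works, as follows.

1. Run full-length Apc2 and buffer across a titration of the GSK3 inhibitor CHIR-99021, including vehicle. The human setting is 5 µM for 30 minutes with 5 mM ATP and 150 nM AXIN1-kinase complex, so explore well above and below that dose for Shaggy.
2. Sample at about 2, 5, 15 and 30 minutes, plus your planned endpoint. In each lane, divide poly-ubiquitylated Armadillo by total Armadillo. Divide the Apc2 fraction by the buffer fraction to get fold stimulation.
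3. Examine the vehicle series. If stimulation starts large and shrinks as substrate runs out, a ceiling is likely, and stopping earlier may be enough. If only inhibitor raises it when the buffer reactions are matched for conversion, substrate exhaustion isn't the whole explanation.
4. Choose a condition that gives a wide gap with measurable product. If it includes inhibitor, put the same dose in every compared tube. Retitrate after changing ATP or kinase levels, since the compound competes with ATP.
5. Omit Axin and its kinases for the negative control, because a partly inhibited reaction still runs.

Once full-length Apc2 stands well clear of buffer, test the fragment in replicate under that condition. Score a reproducible intermediate signal as partial activity, and a continued match to buffer as no detectable stimulation.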